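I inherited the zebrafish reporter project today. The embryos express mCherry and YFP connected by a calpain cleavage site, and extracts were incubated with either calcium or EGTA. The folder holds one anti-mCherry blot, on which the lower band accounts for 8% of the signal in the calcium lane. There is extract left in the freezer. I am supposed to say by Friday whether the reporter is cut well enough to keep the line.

My first impulse is to call this a poor reporter, but that assumes a molecule of free mCherry shows up as strongly as a molecule of fusion. These blots can read something like five to nine times too low. My 8% could mean that half the reporter is cut, and I would be discarding a useful line.

I need to see the other half, so I will blot the same extracts with anti-GFP and work out the YFP product's share separately. If the two fragments are close in size, they could be lost alike, so a match would not settle things. I also want an answer that involves no membrane. FRET loss will do, with intact reporter set to zero and fully digested reporter set to one.

Equal amounts of those two controls can go on the blot too. Their product-to-precursor signal ratio is k, and my sample's product and precursor bands then give f = P/(P + kU).

The evidence for this problem is narrow, and my k may turn out near 1. Until I know, I will write "8% of signal, with actual cleavage possibly much higher."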